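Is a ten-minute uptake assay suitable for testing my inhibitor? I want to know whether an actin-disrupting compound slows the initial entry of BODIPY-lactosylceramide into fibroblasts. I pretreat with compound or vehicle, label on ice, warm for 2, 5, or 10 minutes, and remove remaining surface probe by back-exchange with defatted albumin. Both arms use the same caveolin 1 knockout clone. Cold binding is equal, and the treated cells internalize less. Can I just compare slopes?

Caveolae bud slowly and probably carry little of the lipid that enters in the first few minutes. That matters when someone compares cells with and without caveolae to look for missorting. Brief labeling can then give a false negative, and the appropriate test is 5 µM probe for 3 hours at 37 °C followed by a 1-hour chase.

Both of your arms use the same knockout, so there is no caveolar difference waiting to emerge. You are measuring initial entry through the remaining routes, and a short assay suits that. Prolonged loading would blend entry with recycling, breakdown, and storage.

Go ahead and compare slopes. Subtract the signal from cells that were back-exchanged without warming, divide by total cold-bound signal, and fit the linear portion of each time course. Use independent experiments as replicates, and confirm that treated cells remain attached and viable.

Labs report mixed results on how these lipids travel in caveolin-deficient cells, so check your effect in a second knockout clone before generalizing. Describe it as slower initial internalization in cells lacking caveolin 1.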